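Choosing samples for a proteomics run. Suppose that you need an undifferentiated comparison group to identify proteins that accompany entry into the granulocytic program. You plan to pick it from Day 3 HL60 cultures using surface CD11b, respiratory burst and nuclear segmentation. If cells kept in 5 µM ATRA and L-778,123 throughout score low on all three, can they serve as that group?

Do not assign them to it on those scores. Under continuous L-778,123, ATRA-treated HL60 cells look uninduced in all three assays while strongly expressing granulocytic mRNAs. Using them as the baseline could hide the very proteins you want to find.

Before submitting samples, take these steps.

1. Run Day 3 RT-qPCR for ITGAM, ITGB2 and JAML on the combined treatment and on untreated, drug-only and ATRA plus vehicle controls.
2. Give a parallel culture 5 µM ATRA and the inhibitor for the first 24 hours, then wash out both. Treat an ATRA-only culture identically.
3. Compare that pair on Day 3. Surface markers and burst develop after the drug is removed, although the nuclei stay unlobulated. Round nuclei therefore cannot qualify a sample as undifferentiated.

Induced transcripts show that the program is running, but they do not prove functional maturity, so these cells cannot be your mature reference either. Use untreated cells as the undifferentiated baseline, and analyze ATRA plus continuous inhibitor as a separate group.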